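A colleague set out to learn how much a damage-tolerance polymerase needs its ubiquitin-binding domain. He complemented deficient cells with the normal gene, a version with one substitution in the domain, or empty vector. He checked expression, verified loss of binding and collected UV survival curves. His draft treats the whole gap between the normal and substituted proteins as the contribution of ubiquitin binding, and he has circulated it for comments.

The draft assumes that a mutated domain behaves like a missing one, and his controls do not test that. In Polη, UBZ point mutants can be depleted from chromatin and rescue badly, although a nuclear-targeted truncation without the UBZ rescues considerably. The reason is unproven, so he needs to check his own protein.

My main request is a deletion that preserves folding and polymerase activity, with nuclear targeting restored if necessary. If it removes a PCNA-binding motif, he should pair it with a full-length control mutated only there. He should also disable all PCNA-binding motifs in both lengths, since poorer rescue by the shorter protein would support a contribution hidden by redundancy.

Every construct needs chromatin immunoblots, with and without UV, using mild detergent extraction followed by micrococcal nuclease. He can then compute rescue lost as (normal − construct)/(normal − vector) from the doses giving 37% survival.

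Should the substitution prove worse than the deletion on both measures, the estimate belongs to the deletion versus its control. The draft should then list any other sites deleted.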